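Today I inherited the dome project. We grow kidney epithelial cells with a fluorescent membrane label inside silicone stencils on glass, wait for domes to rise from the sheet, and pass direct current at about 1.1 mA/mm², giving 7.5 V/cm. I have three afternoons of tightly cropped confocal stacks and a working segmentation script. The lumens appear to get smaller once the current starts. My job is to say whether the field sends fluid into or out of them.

The natural first move would be to run the script, add replicates and call the falling volume outward transport. But this field also sets the monolayer migrating, just outside those tight crops. That movement can deflate a dome that would otherwise swell, probably by making its rim fail. Replicates would repeat the error, and tracking alone would only show me that I have it. I need domes whose neighbors stay put.

I'll begin with flat sheets at our working field and adjust LY294002 until partial PI3K inhibition leaves almost no velocity along the field. I expect to land near 25 µM. Going to 50 µM for safety could reverse the migration. Blebbistatin won't do, because a relaxed wall inflates more readily.

Our stencils must come off, as they can soak up the inhibitor. The cells then get an hour's preincubation, with the same dose in the perfusate afterward.

There will be four groups, covering current on and off, each with and without drug. I'll record an hour of baseline, four hours of stimulation and three of recovery, taking 1 µm sections every ten minutes with a view wide enough to include the surrounding cells.

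Stalling can be patchy, so I must measure velocity around every dome. With volumes hidden, I'll choose one threshold from sham movement and use it everywhere. Only domes below it enter the transport estimate, and the others get their own panel.

Next I'll express each volume relative to baseline and compare stationary, stimulated domes with drug-treated shams. I expect filling, since the field seems to fill lumens whichever cell surface lines them. A plot against local speed should show deflation turning into inflation toward zero, and I'll test whether ouabain blunts that inflation. If domes still shrink, I'll rule out movement and leaks before calling it outward transport.

The evidence is narrow, with just one line and one inhibitor that might change transport itself. I'll report the direction and leave the rate open.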